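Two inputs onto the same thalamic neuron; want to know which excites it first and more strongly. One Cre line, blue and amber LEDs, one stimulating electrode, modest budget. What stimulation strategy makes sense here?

I'd put Cre-dependent ChR2 in the input your line labels and use the electrode on the other, provided its fibers run separately, as the optic tract or medial lemniscus does. Alternate 1 ms blue flashes and 0.1 ms shocks every 10 to 15 seconds, and check that the two responses sum roughly linearly, as independent inputs should.

For strength, run each from minimal to saturating stimulation at −70 mV with inhibition blocked. Compare single-fiber and maximal EPSCs, then spike probability in current clamp. Maximal responses depend on how many fibers you infect or preserve, so single-fiber values are the fairer comparison.

Raw latency won't tell you which comes first, because ChR2 adds a variable delay, often a millisecond or more, and the conduction distances differ. Compare the time from EPSP onset to spike instead, and swap methods in a few animals if you can, using a Cre-independent virus. Which input arrives first during natural activity needs an in vivo recording.

If the fibers intermingle, use Cre-dependent ChrimsonR in one source and Cre-independent ChR2 in the other. Blue also activates ChrimsonR, so find a blue power that evokes nothing in ChrimsonR-only slices and stay below it. If that leaves too little range, express ChR2 in each pathway in separate mice, trading the within-cell comparison for matched stimulation.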